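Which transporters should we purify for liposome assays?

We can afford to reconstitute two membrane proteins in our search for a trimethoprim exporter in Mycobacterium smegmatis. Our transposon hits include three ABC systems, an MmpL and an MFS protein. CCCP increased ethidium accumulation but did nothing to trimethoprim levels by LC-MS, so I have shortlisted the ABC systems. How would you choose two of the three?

Best answer: Put all five back on the shortlist before buying detergent. A CCCP dose sufficient for ethidium may leave a drug unaffected even when a pump from a proton-driven family limits its accumulation. How commonly this happens is unknown, but you could spend your whole budget on the wrong family.

Rank them in cells first. Induce CRISPR interference against each for 18–24 hours, including a non-targeting control. Fix half of each culture in 4% paraformaldehyde for an hour, then measure trimethoprim in both halves, normalized to internal standard, initial medium signal and optical density. Divide knockdown by undepleted accumulation within each half, using biological replicates.

Favor genes whose ratio exceeds one only in live cells. An increase that survives fixation suggests a leaky envelope. Trust this distinction only if, in ethidium controls fixed at 2%, the CCCP response disappears while a known wall defect still shows.

Finally, add back guide-resistant active or transport-inactive versions at similar levels, with any operon partner. Purify the candidates for which only the active version lowers trimethoprim. Your liposomes can then address direct transport.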